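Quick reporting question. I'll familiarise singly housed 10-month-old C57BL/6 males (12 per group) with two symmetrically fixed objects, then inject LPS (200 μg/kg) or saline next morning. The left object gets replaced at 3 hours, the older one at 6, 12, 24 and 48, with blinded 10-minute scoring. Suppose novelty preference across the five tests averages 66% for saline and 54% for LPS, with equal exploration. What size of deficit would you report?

The first thing I'd consider is sickness, since this LPS dose can reduce activity and interest in objects during the early tests. To explain your gap, it would have to leave the mice exploring too little to express a preference. Equal exploration argues against that, provided it holds at 3 and 6 hours as well as overall.

Side preference could also matter, but replacing the older object makes novelty alternate: left, right, left, right, left. A stable side bias therefore cancels across four tests, leaving only a fifth of its effect in the mean. The groups would need a difference in bias of about 60 percentage points to generate your result that way, which is implausible.

Your later tests also use familiar objects introduced after injection, so the average combines learning and retention over different intervals. Both groups follow the same schedule, so the comparison holds, although it cannot identify which stage of memory is affected.

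I'd report a 12-percentage-point reduction in novelty preference averaged over 3 to 48 hours, from 66% with saline to 54% with LPS. That is equivalent to a discrimination index falling from 0.32 to 0.08. Give the confidence interval using each mouse's five-test mean, and show the time course beside it. You can reasonably describe this as impaired object recognition, with the LPS group close to the 50% chance level. Preference above chance falls by 75%, from 16 points to 4, but that ratio is much less precise, so lead with the 12 points.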